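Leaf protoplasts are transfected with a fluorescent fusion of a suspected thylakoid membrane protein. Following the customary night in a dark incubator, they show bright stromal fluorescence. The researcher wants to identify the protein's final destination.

1. Why might "stroma" be wrong?

Darkness allows import but can interrupt thylakoid delivery, stranding the protein along its route.

2. What should the researcher do?

She should hold matched lit and dark plates at 22 °C for 12 hours during the donors' light period, with soluble stromal controls. The dark plate shows import, and the lit plate tests onward delivery.

3. What would support a thylakoid destination?

Light should lift chlorophyll correlation from about zero to about 0.7 while the control stays stromal. Evidence beyond one protein is lacking, so each candidate needs testing.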